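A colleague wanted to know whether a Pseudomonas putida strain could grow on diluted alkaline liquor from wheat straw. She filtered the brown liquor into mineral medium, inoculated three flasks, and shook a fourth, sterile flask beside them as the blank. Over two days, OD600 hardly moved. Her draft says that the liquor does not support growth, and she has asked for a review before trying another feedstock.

Most people would first check that the blank was incubated with the cultures, and hers was. That covers starting color and spontaneous drift, but it cannot cover color changes made by cells. Clostridium thermocellum, whether wild type or tolerant, can fade poplar hydrolysate enough to give negative readings against just such a blank. That does not establish fading by Pseudomonas in straw liquor, but her readings cannot exclude modest growth offset by lost color.

She should repeat the flasks, sampling at inoculation and at each later time. Each mixed sample is read against water and centrifuged, and its clear supernatant is promptly read at the same dilution and path length. Cell OD is the whole-culture reading minus the supernatant reading, and a rise beyond replicate noise indicates growth. Processing the sterile flask identically will reveal precipitates.

Cell counts should back up any flat result, since the correction is untested in this liquor. If culture supernatants match the sterile one throughout, her original blank was adequate. Until then, the draft should describe growth as unresolved.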